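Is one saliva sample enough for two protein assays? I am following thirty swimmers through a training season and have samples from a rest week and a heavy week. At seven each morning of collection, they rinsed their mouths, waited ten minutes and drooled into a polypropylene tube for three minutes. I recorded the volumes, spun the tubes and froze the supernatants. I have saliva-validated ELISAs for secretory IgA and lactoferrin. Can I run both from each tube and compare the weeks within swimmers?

Absorbent collectors can retain some proteins while releasing others, so fluid recovered from a swab may differ from the fluid that went in. When a sample has passed through cotton, foam or gauze, you need to check each target by comparing split samples with and without the material. Using the same swab for everyone does not establish good recovery.

Your swimmers drooled directly into tubes, however. There was no absorbent to retain anything, so you have no collection material to select or correct for. Go ahead and run both assays from each sample.

1. Thaw the supernatants on ice, mix them, and spin down any precipitate. Take portions for both assays at this thaw so that all samples have the same history.
2. Dilute each portion according to its kit instructions. The two proteins may need quite different dilutions.
3. Put both visits from a swimmer on the same plate. Run duplicates, along with blanks, standards and a common quality control sample.
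4. Read concentrations from the standard curves and multiply by the dilution factors. Repeat any sample with poor duplicate agreement, and adjust the dilution for any outside the working range.
5. Calculate saliva flow as the collected volume divided by three minutes. Multiply concentration by flow to obtain each protein's secretion rate, since a change in flow can shift concentration without a matching change in output.
6. For each swimmer, subtract the logarithm of the rest value from the logarithm of the heavy training value. Analyse those differences with a paired t procedure if they are reasonably symmetric, and transform back to report a fold change with its confidence interval.

Decide beforehand whether concentration or secretion rate is your main outcome, and report both. Your fixed collection time already helps to limit daily variation, and the samples you have are suitable for the paired comparison.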